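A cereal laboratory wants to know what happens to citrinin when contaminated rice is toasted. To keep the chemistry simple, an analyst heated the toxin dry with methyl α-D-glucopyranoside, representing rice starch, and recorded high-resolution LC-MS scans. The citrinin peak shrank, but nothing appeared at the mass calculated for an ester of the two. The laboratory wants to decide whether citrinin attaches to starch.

A conjugate gives a peak only if it forms, is small enough to measure, and is sought at the right mass.

Formation depends on the carbohydrate. Methyl glucoside can consume citrinin without leaving detectable conjugates, so this negative cannot exclude binding. Use starch itself: dry 200 µg citrinin onto 100 mg moistened soluble starch and heat at 140 °C for 60 minutes.

Anything bound now sits on a polymer, which must be cut up. Add 2 mL water and 100 µL heat-stable α-amylase, hold at 95 °C for 30 minutes, and clear with acetonitrile before LC-MS.

Attachment removes water, and heating also removes CO₂, leaving very little intact ester. For a piece carrying n glucose units, it follows that:

[M+H]⁺ = citrinin + sugar − H₂O − CO₂ + H⁺ = 207.1016 + 162.0528n.

Extract 369.1544, 531.2072 and, more tentatively, 693.2600 within 5 ppm. Peaks should precede citrinin, exceed twice the digested starch blank, and be missing from citrinin heated alone. The structures remain provisional without NMR.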